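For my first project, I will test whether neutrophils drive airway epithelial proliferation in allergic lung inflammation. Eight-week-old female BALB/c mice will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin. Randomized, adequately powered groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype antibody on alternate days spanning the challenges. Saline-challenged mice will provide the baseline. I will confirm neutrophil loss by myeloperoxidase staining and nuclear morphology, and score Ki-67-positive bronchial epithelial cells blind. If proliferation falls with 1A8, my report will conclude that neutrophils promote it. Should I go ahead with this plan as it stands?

The proposed conclusion requires that 1A8 removes neutrophils, that the loss is measured reliably, and that the antibody removes nothing else that makes epithelium divide.

Incomplete depletion is a familiar problem with 1A8, but young BALB/c mice generally respond well, and three alternate-day doses leave little time for an anti-rat response. Residual antibody can mask Ly6G and make surviving neutrophils seem absent, but myeloperoxidase and nuclear morphology avoid that trap. The isotype group covers general effects of rat IgG, while randomization and blinding address allocation and scoring bias.

Specificity is less secure. Although 1A8 spares the Ly6C-bearing monocytes hit by anti-Gr-1, its reputation as neutrophil-specific does not necessarily extend to allergic lung. Ovalbumin with alum produces inflammation dominated by eosinophils, and a subset of mouse eosinophils can express Ly6G under these conditions. Eosinophils also injure epithelium and release growth factors. If 1A8 removed an active subset, Ki-67 labeling could fall even if neutrophils contributed nothing. Neutrophil loss would still be confirmed, and the isotype group would show nothing amiss. Because eosinophils greatly outnumber neutrophils here, even a modest fraction could rival the intended target in number.

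The size of that subset, and whether this dose depletes it, are uncertain, since the concern rests on recalled expression patterns and eosinophils may carry too little Ly6G to be cleared. However, nothing in the plan would reveal their loss, and checking requires no extra animals.

The experiment should go ahead with one addition: blind counts of peribronchial eosinophils on adjacent sections stained for major basic protein. If their numbers are closely preserved, misattribution becomes a small risk and a neutrophil contribution is a reasonable conclusion. If they fall, whether directly or downstream of neutrophil loss, the report should claim only that anti-Ly6G treatment reduces proliferation.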